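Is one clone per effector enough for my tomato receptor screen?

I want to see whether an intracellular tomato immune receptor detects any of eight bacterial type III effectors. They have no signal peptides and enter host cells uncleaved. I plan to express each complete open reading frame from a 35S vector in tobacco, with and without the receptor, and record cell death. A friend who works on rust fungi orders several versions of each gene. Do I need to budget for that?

Best answer: Clone each open reading frame intact, from its own start codon to its stop codon, exactly as you propose. One construct per effector is the right design.

Your friend's proteins carry a signal peptide that is cut off during secretion from the fungus. Anyone expressing them in a plant has to decide whether to keep that segment and, if not, where software says it ends. The choice matters. A genuine flax rust effector can lose most or all of its cell death activity in flax and tobacco after the predicted peptide is removed, while another can fail in flax with it left on. That is why rust candidates are tested both ways.

Your effectors have no signal peptide and arrive uncleaved, so the complete protein is already the form that the receptor would encounter. You are deleting nothing that could remove needed residues or reduce accumulation, and you are retaining nothing that would normally be cut away.

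Order the eight full-length clones, mix each culture 1:1 with the receptor culture, and compare those patches with your receptor-free ones.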